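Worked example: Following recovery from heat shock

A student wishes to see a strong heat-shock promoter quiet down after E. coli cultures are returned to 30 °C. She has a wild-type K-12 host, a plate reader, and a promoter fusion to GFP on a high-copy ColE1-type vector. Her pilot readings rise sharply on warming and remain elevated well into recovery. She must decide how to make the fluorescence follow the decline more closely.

Most workers would first add the intermediate AAV degradation tag, and here they would be right. That choice fails chiefly in single-copy reporters, where degradation can consume the small protein supply and leave cells dark. Such reporters, especially those using mNeonGreen, should begin with the slower ASV. This student's GFP comes from a high-copy vector, matching the conditions behind the published half-lives, so she should proceed with AAV. Since tags do not perform alike in every laboratory, she should confirm decay against untagged GFP after arresting translation at 30 °C.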